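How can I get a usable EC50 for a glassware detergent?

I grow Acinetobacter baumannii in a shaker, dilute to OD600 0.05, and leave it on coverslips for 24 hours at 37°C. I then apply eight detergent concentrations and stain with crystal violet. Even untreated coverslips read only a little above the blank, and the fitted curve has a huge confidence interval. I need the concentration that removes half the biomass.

Best answer: Most people would add more concentrations, but extra points cannot widen the gap between your control and blank. Change the starter first. Shaken starters give much less biofilm on glass at 24 hours than static ones, and matching the OD does not erase that history. Grow a fresh colony in broth for about 24 hours at 37°C without shaking, mix at harvest, and dilute straight to 0.05. The gain is uncertain, so check it against shaken starters using three independent cultures each. Then repeat the whole dose series from static starters and refit.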